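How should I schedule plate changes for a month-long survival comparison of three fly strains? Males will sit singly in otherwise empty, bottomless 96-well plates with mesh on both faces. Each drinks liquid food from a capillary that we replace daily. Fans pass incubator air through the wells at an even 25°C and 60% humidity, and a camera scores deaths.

Best answer: Most people would worry about stale food, but your daily capillary replacement covers that.

What caught my eye was one schedule for several genotypes, since a shared setting can shortchange those it suits badly. A bacterial mutant, for instance, can seem to have lost indole's protection against antibiotics when it simply needs another dose. With flies in film-sealed wells, weekly changes penalise certain strains, apparently through condensation, and the remedy is new plates every 2–3 days rather than larger wells.

That hazard requires moisture to build up in an enclosed space. Your wells contain no bed of wet food and are flushed with air far from saturation, so vapour cannot accumulate and condense. Change plates on an ordinary weekly cleaning schedule for all three strains.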